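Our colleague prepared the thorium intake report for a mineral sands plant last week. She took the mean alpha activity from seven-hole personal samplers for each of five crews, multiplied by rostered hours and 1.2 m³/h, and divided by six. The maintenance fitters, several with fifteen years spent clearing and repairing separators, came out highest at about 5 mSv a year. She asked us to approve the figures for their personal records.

The fitters' figures need an independent check before approval, because their true intakes could be several times higher. Those samplers undercollect coarse dust, crew means hide individuals, and heavy work draws about 1.7 m³/h. She should verify particle size, crew uniformity and workload.

Above all, she should obtain repeated 24-hour urine analyses by ICP-MS or lung counts, where the predicted signal is detectable. Subtracting unexposed-control background and dividing by the ICRP slow-absorption prediction for 1 Bq/day over each fitter's service gives daily intake. Persistent disagreement with the same period's air records calls for investigation and individual reassessment.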